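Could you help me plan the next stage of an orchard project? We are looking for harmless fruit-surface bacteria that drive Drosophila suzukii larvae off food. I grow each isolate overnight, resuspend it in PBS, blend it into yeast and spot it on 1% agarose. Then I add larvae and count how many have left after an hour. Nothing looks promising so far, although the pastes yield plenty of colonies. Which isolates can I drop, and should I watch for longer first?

Keep them all until you have retested on nutrient agar. D. melanogaster larvae quickly abandon yeast containing Erwinia carotovora (Ecc15) on LB agar, yet remain in it on agarose. Stationary-phase cells apparently need nutrients from the plate to make the deterrent, even when surrounded by yeast. Your colonies establish only viability.

Mix 100 µL of suspension at OD600 200 into 0.5 g of yeast. Spot 100 µL portions on LB agar and agarose side by side, and wait 30 minutes at room temperature. Add at least 40 rinsed second instars, keep them dark, and count departures repeatedly for 2.5 hours or more. Use triplicate plates in three independent experiments.

On LB, include clean yeast, heat-killed cells and harmless E. coli, matching the bacterial densities. Larvae should stay on these. Since the effect may not transfer to D. suzukii, test Ecc15 with both fly species, making D. melanogaster your positive control.

Some bacteria cause no rapid escape even on LB, so try longer observations there too. Record any remaining negatives as applying only to the substrates and times tested.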